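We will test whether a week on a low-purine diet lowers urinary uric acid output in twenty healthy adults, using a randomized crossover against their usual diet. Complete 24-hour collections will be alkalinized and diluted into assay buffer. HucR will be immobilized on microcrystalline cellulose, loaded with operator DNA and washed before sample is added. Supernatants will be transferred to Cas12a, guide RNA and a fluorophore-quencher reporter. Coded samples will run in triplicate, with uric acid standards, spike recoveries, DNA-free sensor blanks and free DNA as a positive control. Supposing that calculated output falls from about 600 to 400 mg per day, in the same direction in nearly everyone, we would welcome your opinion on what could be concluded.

The main analytical question is whether related urinary compounds could release DNA from HucR, since diet may change their excretion too and spike recovery would not necessarily reveal them. To explain this result, they would have to contribute the equivalent of 200 mg of uric acid daily. Xanthine and hypoxanthine are each normally excreted at roughly 5 to 10 mg per day, and HucR prefers urate. Methylated urates from caffeine typically amount to tens of milligrams at most. Even generous cross-reactivity would leave these well short of the observed difference, and dilution preserves urate's large excess over them.

The rest of the design supports the comparison. Complete collections account for urine volume, alkalinization keeps urate dissolved, and the randomized crossover controls for differences between people and for period effects. The size of the fall is also physiologically reasonable.

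With satisfactory controls, you could conclude that a week on the low-purine diet lowers urinary uric acid output in healthy adults by about 200 mg per day, or one third, reported with its paired confidence interval.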